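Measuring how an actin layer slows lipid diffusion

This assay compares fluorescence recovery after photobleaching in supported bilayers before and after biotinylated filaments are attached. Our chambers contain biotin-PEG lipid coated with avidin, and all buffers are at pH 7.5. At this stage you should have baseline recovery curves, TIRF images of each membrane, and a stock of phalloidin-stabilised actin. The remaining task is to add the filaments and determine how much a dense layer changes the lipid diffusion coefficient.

The customary move is to load in high salt to prevent nonspecific sticking, but on avidin this can leave almost no actin. Unchanged diffusion would then say nothing about a dense layer.

1. Load at 50 mM KCl, because positive avidin needs its attraction for negative actin to bring filaments within reach. If high salt is required, use neutravidin and record new baselines.
2. Add 10–100 nM actin with a cut tip every ten minutes until density plateaus. Concentrated additions tend to deposit clumps.
3. Rinse with five to ten chamber volumes of loading buffer to clear unbound filaments.
4. Compare TIRF with widefield in the measurement buffer, because hovering filaments can look plentiful in widefield. Attached ones form stationary TIRF lines. Our salt guidance is largely qualitative, so inspect every chamber.
5. Run a biotin-blocked control, because density does not establish specificity. Move to neutravidin if it retains many filaments.
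6. Bleach regions with verified coverage and divide their diffusion coefficient by the baseline value. Use identical buffers so that salt cannot explain the difference.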